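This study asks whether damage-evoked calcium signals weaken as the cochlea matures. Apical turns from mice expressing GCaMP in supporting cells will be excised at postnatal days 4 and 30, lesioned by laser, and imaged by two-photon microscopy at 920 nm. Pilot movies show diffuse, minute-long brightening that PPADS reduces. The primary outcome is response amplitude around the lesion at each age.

At each age, several indicator-negative littermates will receive identical lesions, with turn, depth, power and gain matched. Damaged epithelium can brighten without GCaMP, with similar duration and PPADS sensitivity, so the pilot findings cannot establish calcium. This contribution is poorly quantified and may vary with age.

After background subtraction, we will compare genotypes using ΔF = F − F₀, where F₀ is the 30-second prelesion mean, because dim baselines inflate ratios. Responses will be interpreted as calcium only if they follow GFP-stained cells and clearly exceed those of age-matched negatives.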